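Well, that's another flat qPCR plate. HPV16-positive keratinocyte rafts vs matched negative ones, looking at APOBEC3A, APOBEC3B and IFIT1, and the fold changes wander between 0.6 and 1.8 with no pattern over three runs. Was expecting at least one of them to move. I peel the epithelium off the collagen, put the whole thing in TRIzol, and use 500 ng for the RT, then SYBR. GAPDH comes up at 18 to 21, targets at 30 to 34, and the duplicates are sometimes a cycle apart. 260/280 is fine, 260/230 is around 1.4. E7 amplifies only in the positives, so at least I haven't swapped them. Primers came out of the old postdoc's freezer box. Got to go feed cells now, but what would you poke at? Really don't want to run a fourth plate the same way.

I'd poke at the primers first. With targets at 30 to 34 and duplicates a cycle apart, 0.6 to 1.8 is within your noise, and some signal may be primer dimer. Check the existing melt curves and run the products on a gel. Then try a dilution series of positive cDNA, with no-RT and no-template controls. Keratinocytes given interferon beta for six hours suit IFIT1 and APOBEC3A, and an HPV-positive cancer line should cover APOBEC3B. Replace any pair lacking a single product and roughly 90 to 110% efficiency, checking specificity because 3A and 3B are very similar.

Next is the RNA. That 260/230 suggests carryover, and three cycles of GAPDH spread is a lot for equal input. A fivefold cDNA dilution should add about 2.3 cycles, and noticeably less means inhibition. Column-clean with DNase, put 1 microgram into the RT, and run triplicates with a second reference such as TBP.

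Third, whole epithelium can average away a change confined to one layer. If the repaired assay is still flat, try RNAscope on raft sections. APOBEC3B is your likeliest riser, while IFIT1 may stay low because HPV16 dampens interferon signalling.

While you're feeding cells, put interferon on a spare well so you have that positive control ready.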